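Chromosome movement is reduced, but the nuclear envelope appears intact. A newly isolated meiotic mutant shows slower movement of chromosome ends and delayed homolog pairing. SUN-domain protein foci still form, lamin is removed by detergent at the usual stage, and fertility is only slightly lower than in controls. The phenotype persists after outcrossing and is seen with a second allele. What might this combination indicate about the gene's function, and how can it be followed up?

The gene most likely helps generate or transmit the force that moves chromosome ends. Assuming this is C. elegans, I would first suspect dynein recruitment or activity at the SUN-1/ZYG-12 bridge, then weak pairing center attachment, then reduced CHK-2 or PLK-2 signaling. Normal lamin extraction argues against a complete failure to loosen the lamina but can miss a partial one. Good fertility fits pairing that finishes late.

Start by tracking SUN-1::GFP foci with a chromatin marker in both alleles, taking stacks about every five seconds for five minutes. Loss of fast, directed runs points to the motor, so check ZYG-12, DHC-1 and microtubules, with dlc-1 RNAi for comparison. Foci moving without their chromosomes suggest poor attachment, which HIM-8 and SUN-1 costaining can test. Reduced SUN-1 Ser8 or Ser12 phosphorylation would implicate signaling. Before excluding the lamina, measure tagged lamin's rim-to-interior ratio in single confocal planes of unextracted gonads. A smaller drop at meiotic entry than in wild type suggests incomplete loosening.

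Next, tag the endogenous protein to see whether it joins the foci, and make a full deletion, since both alleles could retain function. If localization is uninformative, use TurboID to find partners.

Score pairing by gonad zone with HIM-8 and 5S rDNA FISH, adding SYP-1 to detect nonhomologous synapsis. Count males and diakinesis bodies in a ced-3 background too, because apoptosis can hide defective nuclei.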